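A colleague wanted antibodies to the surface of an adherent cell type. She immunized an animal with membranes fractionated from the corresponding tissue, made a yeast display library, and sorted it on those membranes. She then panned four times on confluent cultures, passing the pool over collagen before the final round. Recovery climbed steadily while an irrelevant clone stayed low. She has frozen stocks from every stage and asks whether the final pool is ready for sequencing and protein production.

Yeast recovered from a monolayer include those bound to cells and those bound to the extracellular matrix the cells deposited. Tissue membranes can carry matrix even after fractionation, so matrix binders may dominate her library. They would outperform the irrelevant clone too, and one late pass over collagen would probably leave most of them behind.

She should return to the sorted stock and subtract on the target cells' own matrix in every round, including the first.

1. About a week ahead, grow the cells to 90% confluence, then culture for 4–6 days with 500 kDa dextran sulfate. Check tolerance, since recipes range from 5% to far less.
2. Decellularize briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, using no enzymes. Rinse thoroughly and verify that matrix remains.
3. Working at 4°C in PBS with 1% BSA throughout, block this plate and a normally grown confluent plate for 30 minutes.
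4. Put 8 × 10⁶ induced yeast in each matrix well of a six-well plate, covering pool diversity tenfold overall. Rock gently for two hours.
5. Combine the unbound yeast with two washes and move them straight onto live cells. Rock for two hours and wash three times.
6. Scrape into SD-CAA, plate dilutions, and regrow the rest. Scrape and plate the matrix-bound yeast separately, only to count them.
7. Compute recovered over applied for each substrate, then divide cell recovery by matrix recovery. A value below one means that matrix binding dominates. Repeat until it is well above one and cell recovery clearly beats the irrelevant clone.
8. Test single clones on both substrates, then as soluble proteins on live cells and sections. Tissue staining alone can reflect basement membrane binding.

Support for this procedure is narrow and does not separate subtraction from positive selection, so her own counts should guide her. If matrix binding is already at background, she can omit subtraction.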